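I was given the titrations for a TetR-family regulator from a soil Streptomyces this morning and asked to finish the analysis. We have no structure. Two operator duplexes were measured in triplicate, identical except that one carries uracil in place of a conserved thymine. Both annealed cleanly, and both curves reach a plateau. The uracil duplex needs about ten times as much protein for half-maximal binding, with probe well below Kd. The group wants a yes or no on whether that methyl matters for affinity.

First I should judge the difference against replicate error, since the answer rests on that. I will fit each titration separately and calculate RT ln[Kd(U)/Kd(T)]. With RT at 0.59 kcal/mol at 25 °C, a tenfold ratio corresponds to about 1.4 kcal/mol, well beyond ordinary scatter.

Is there any reason to distrust the comparison? Uracil can mislead when it leaves affinity nearly unchanged, because the complex may have rearranged and made up for the missing methyl. Before accepting such a negative, I would compare cytosine with 5-methylcytosine and footprint the free and bound DNA.

Here, though, binding fell sharply. No compensation has hidden the effect, and I have no negative result to explain. Even if the loss understates the native contribution, the answer would still be yes, so more duplexes would not change it.

I will do the usual fits and report that the methyl matters, giving the net cost of removing it with its error. I will stop short of claiming physical contact, since methyls also influence DNA shape.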